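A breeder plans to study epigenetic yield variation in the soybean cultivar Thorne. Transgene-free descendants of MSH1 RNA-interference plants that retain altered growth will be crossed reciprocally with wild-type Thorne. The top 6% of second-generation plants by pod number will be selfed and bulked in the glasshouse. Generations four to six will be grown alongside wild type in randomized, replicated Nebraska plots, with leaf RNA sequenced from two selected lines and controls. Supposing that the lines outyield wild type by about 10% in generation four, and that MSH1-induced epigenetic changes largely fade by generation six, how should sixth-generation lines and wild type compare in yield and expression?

If this study ended by wrongly crediting epigenetics, where would I look? Randomized plots cannot check what went into the seed packets. A stray soybean genotype could have entered during crossing or bulking, and selection for pod number might then have favoured it or its hybrids.

To explain a 10% gain, though, the admixture would have to be substantial. A contaminant yielding 20% more than Thorne would need to make up roughly half of a plot. A few stray seeds during bulking could not do that, so the error would have to involve a founder plant, and recur if several independent lines gained. Soybean is overwhelmingly self-pollinating, both parents are Thorne, and another cultivar would often reveal itself through maturity, pubescence or hilum colour. I consider this unlikely, and variants in the RNA reads would provide an easy identity check. A true genetic advantage would also tend to persist through selfing, which would distinguish it from the fading assumed here.

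With essentially the same genome, no transgene and the induced state largely gone, little remains to sustain a difference. I therefore expect sixth-generation lines to yield about the same as wild type grown alongside them, with most or all of the 10% advantage lost. Leaf expression should likewise return towards wild type, with far fewer differentially expressed genes than in generation four, although a small residue may remain in either line.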